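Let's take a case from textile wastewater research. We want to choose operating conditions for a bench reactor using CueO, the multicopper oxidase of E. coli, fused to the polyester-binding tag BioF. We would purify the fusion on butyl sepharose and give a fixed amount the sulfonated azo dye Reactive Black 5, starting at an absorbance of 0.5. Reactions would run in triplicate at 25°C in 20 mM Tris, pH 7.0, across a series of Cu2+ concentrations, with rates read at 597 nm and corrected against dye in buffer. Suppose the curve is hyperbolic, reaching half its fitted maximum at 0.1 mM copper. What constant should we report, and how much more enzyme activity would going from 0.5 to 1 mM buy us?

Added copper activates CueO by occupying a labile site that assists electron transfer from substrate, so a saturating response is reasonable. Because copper is varied while dye is fixed, the midpoint describes copper activation.

The blank lacks copper, so any direct action of copper on the dye would be credited to the enzyme. However, Cu2+ is a poor oxidant for this resistant sulfonated azo dye at pH 7 and 25°C, and no peroxide or reductant is supplied to drive radical chemistry. A background large enough to shape the curve is unlikely. Copper might also complex the dye and change its absorbance, but Tris competes for the metal, and rapid binding would mainly shift the starting reading without producing a sustained rate. An enzyme-free reaction at 1 mM copper would readily confirm this.

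Tris binding is itself substantial, leaving free Cu2+ far below the amount added. This prevents interpreting the midpoint as an intrinsic affinity, but it does not invalidate an operating curve expressed as total copper in the same buffer. The BioF tag and butyl sepharose purification could affect how much active enzyme is recovered, but that is common to every reaction and cancels in the rate ratio.

The value to report is an apparent half-activation constant of 0.1 mM total added Cu2+, in 20 mM Tris at pH 7.0 and 25°C with this dye concentration. It is neither a Km for the dye nor a copper dissociation constant. The rate is 0.5/0.6, or 83%, of maximum at 0.5 mM and 1/1.1, or 91%, at 1 mM. Doubling the copper therefore buys about 9% more activity, making 0.5 mM a sensible bench condition given the extra copper that would otherwise enter the effluent.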